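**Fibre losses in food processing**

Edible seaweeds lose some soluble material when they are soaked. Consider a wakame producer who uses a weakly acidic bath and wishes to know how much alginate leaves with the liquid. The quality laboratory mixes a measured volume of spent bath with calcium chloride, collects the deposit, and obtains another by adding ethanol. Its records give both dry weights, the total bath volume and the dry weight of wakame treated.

Alginate loss must be calculated from the deposits' sugars. Weak acid leaches fucoidan more readily than alginate, so fucose can exceed mannuronic acid in a calcium deposit containing little alginate. Weighing may exaggerate the loss severalfold, perhaps tenfold, though data are scarce.

Wash, dry, reweigh and hydrolyse both deposits, because calcium can leave alginate dissolved. Measure fucose, mannuronic acid and guluronic acid chromatographically, and identify each deposit accordingly. Correct the uronic acid masses for recovery using a known alginate, multiply their sum by 0.907, and scale to the whole bath.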